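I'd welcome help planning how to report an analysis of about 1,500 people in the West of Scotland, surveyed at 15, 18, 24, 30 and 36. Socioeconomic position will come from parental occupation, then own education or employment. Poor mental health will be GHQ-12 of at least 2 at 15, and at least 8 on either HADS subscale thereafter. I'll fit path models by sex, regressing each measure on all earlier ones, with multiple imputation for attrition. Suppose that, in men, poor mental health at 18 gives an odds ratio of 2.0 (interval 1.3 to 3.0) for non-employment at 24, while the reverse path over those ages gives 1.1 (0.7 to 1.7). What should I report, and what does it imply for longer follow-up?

Let's draw two arrows between 18 and 24, then ask what each handling step does to them. Cutting symptom scores into categories loses severity information and usually costs precision. To manufacture this pattern, though, the threshold would have to hide a substantial effect in one direction while preserving the other. Both arrows use the same established HADS threshold, so that seems unlikely. We can check with continuous scores and a threshold of 11. The switch from GHQ affects our adjustment for health at 15, but does not change the instrument across this interval.

Coding employment also does more than sort people by disadvantage, since it can put students alongside unemployed or sick people. Provided we count full-time study separately or with employment, that should contribute little.

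Imputation, in turn, carries relationships among responders over to those who left. Distressed, jobless men may leave disproportionately, but erasing an odds ratio of two would take a sizeable departure from what their earlier records predict. Losing those men could just as well have weakened the association.

Now we compare the arrows. The first supports an association, while the second allows anything from 30% lower to 70% higher odds. Treating the estimates as independent, their ratio is roughly 1.8, with an interval of about 1.0 to 3.3, so the asymmetry is suggestive.

We should report that men with poor mental health at 18 had twice the adjusted odds of non-employment at 24, consistent with health selection, with no clear evidence for the reverse path. We give both intervals and avoid claiming that the reverse effect is absent. For longer follow-up, this means that some of the mental health gap by employment at 30 and 36 may reflect earlier selection, which non-employment could then reinforce. We should keep earlier mental health in those models and estimate both directions at each interval, since their balance may change with age.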